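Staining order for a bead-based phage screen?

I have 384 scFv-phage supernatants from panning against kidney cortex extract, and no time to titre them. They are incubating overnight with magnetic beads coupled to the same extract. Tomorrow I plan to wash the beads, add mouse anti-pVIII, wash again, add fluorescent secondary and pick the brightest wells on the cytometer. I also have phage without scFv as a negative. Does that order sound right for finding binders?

Best answer: Drop the first wash. Some phage stick nonspecifically and survive it, so your best producers can pass for binders. Put anti-pVIII at 1 µg/mL straight into the bead/phage mixture, shake for an hour at room temperature, then spin, wash once in PBS and add secondary. Free phage probably mop up spare antibody, flattening background across titres while leaving binders detectable. Support comes from just one system, so first stain dilutions of your negative both ways and keep the flatter, steadier workflow. Include a known binder if available, since positives could dim too.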